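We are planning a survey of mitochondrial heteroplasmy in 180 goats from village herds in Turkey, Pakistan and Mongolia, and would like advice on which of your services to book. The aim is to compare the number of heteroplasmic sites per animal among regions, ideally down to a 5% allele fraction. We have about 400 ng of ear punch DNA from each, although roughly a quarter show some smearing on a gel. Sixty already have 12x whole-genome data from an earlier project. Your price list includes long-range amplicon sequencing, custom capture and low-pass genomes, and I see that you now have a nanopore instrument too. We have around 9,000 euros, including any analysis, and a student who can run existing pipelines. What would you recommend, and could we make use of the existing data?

I would book long-range amplicon sequencing with short reads for all 180 goats, subject to a pilot. It is the likeliest to fit 50 euros per animal and largely avoids nuclear copies of mitochondrial DNA (NUMTs), which mimic heteroplasmy.

1. Start with the existing genomes, which probably have several hundredfold mitochondrial coverage. Your student can align them to the complete goat reference, assign haplogroups, then remap with a mitochondrion from each animal's own haplogroup and run Mutect2 in mitochondrial mode. Lineages distant from the reference can show false heteroplasmy, which could pass for a regional difference.
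2. Pilot 16 animals, including smeared extracts and some with genome data. Use two overlapping amplicons of about 9 kb, with 10 to 20 ng per reaction. Mild smearing is often tolerable.
3. Sequence to at least 2,000x, randomising regions across plates. Include blanks, 10% duplicates and a 95:5 mixture of two animals' amplicons.
4. Call against each animal's own consensus, masking primer sites. Use the old genomes for validation, since mixing methods could create regional differences.

If the smeared extracts fail, get a quote for pooled capture throughout, which tolerates fragmentation but also recovers NUMTs. Low-pass genomes are attractive only if your existing data predict about 500x mitochondrial depth affordably. Nanopore is better for phasing and deletions than for counting 5% variants.

Reserve about 1,500 euros for repeats and analysis, and record the goats' ages, since heteroplasmy can accumulate with age.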